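Dear student,

What sits on a structure is easily counted as part of it, unless the measurement can tell the two apart. When a reporter is applied to an epithelial sheet, the rare glowing cells may be strays perched on top. Flattened images score them as successful delivery to the sheet, and it takes a side view to reveal them. The rarer real entry is, the more such strays matter. This brings me to your plan.

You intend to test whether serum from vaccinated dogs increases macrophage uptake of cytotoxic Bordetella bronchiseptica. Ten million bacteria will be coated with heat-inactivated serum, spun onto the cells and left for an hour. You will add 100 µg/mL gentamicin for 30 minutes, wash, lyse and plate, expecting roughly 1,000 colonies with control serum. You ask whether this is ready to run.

A lysate erases position just as a flattened image does, so surface residents become apparent entrants. Your strays are adherent bacteria that outlive the drug. Against a signal of 0.01% of input, they could mask the serum's effect or make extra sticking look like engulfment.

Agar offers no side view, so please make two changes first. Raise the gentamicin, because this species can need around 1 mg/mL in a 30-minute step, ten times what enteric protocols use. Strains may differ, so test 0.25–2 mg/mL against your full, serum-coated inoculum without cells. Wash, plate it all, and keep the lowest dose that repeatedly leaves blank plates. Also drop the spin, since it accelerates injury, and injured macrophages let gentamicin kill the bacteria you want to count.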